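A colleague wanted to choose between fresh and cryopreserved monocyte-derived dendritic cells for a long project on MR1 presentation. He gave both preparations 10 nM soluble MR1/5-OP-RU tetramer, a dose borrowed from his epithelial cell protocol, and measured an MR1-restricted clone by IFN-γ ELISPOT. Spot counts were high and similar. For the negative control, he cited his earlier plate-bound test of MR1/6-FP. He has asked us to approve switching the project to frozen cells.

The decision should wait until the control has been tested with each dendritic cell preparation. Plate-bound tetramer measures direct recognition, whereas dendritic cells take up the reagent and can pass its cargo to their own MR1. In their presence, an otherwise silent MR1/6-FP can activate a clone at high concentrations. His counts may therefore include activation that does not require 5-OP-RU.

The borrowed dose is also probably saturating. Dendritic cells typically give half-maximal responses around 0.2–1 pM, several hundredfold below cell lines, so even impaired cells could look normal at 10 nM.

I would repeat the work as follows.

1. Dilute both tetramers in parallel from 10 nM to well below 0.1 pM, and test every dose with fresh and with thawed cells. This is the essential repair.

2. Give each preparation its own background wells containing dendritic cells and T cells without reagent. Draw the 6-FP curves separately and examine their upper ends.

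3. Select a project dose that produces a clear, unsaturated agonist response while 6-FP remains at background in both preparations.

4. Fit the agonist data to response = bottom + (top − bottom)/(1 + (EC50/dose)^h), with h as the slope. Compare EC50 values by an extra sum-of-squares F-test. For a control that rises without leveling off, state only where it leaves background.

5. Follow up any rise using plate-bound reagent, wells without dendritic cells, and anti-MR1 versus isotype antibody. Test blocking over a dilution series, since saturation can hide even a roughly thirtyfold shift.

He may find no upturn, as the evidence comes from one clone and the cause is unknown. If he finds one, that alone will not make 6-FP an agonist. I would approve frozen cells if their EC50 and plateau are acceptably close to those of fresh cells and the control is quiet at the chosen dose.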